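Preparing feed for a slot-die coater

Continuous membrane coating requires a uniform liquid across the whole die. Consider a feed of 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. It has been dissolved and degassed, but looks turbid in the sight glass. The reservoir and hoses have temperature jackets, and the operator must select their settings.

Most operators would first turn up the jackets. This feed, however, demixes on heating and has two phases from 20 °C to about 200 °C. Instead, cool the sealed reservoir to about −16 °C, then let it stand until it reaches 20–25 °C. Any cold gel should relax into a transparent liquid. That liquid is metastable, but separates slowly enough for prompt coating through unheated hoses and an unheated die. Neither cooling time nor usable life is established, so begin with an overnight hold and watch a retained sample for returning turbidity.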